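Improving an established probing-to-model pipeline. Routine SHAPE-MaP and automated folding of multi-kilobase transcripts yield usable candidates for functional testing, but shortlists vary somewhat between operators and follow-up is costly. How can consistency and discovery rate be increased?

Script the shortlisting for consistency, and add evidence from cells to raise the discovery rate. First, have two operators analyze the same reads. If their lists differ, fix the analysis, and if they agree, look at sample preparation.

- Fix software versions, normalization, folding parameters and ranking rules. Require about 5,000 reads per nucleotide, two concordant biological replicates and a reference RNA in each batch.
- Fold with and without SHAPE, since restraints favor the dominant conformation and can hide functional long-range pairs even from suboptimal sampling. Label helices as shared, SHAPE-only or thermodynamics-only.
- Rank within each class by pairing probability and, where SHAPE is used, stability across replicates, since minimum-energy structures can flip with small changes in the data.
- Probe in cells and in gently extracted RNA, because refolding can reproducibly lose functional contacts.
- Search separately for long-range pairs and pseudoknots, which span limits and standard folding exclude. Psoralen ligation is worth adding for priority transcripts.
- Add conservation and covariation, remembering that a negative R-scape result means little when sequences barely vary.
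- Screen with blocking oligos or pooled mutant reporters before paying for individual compensatory rescues.

Test all three classes, including thermodynamics-only helices with reactive or locally paired strands, though their hit rate is unknown. Reserve about a fifth of follow-up for candidates with functional or crosslinking support but poor folding scores, since filtering for low SHAPE and low entropy misses dynamic elements. Before adopting any change, test it blind on your past successes and failures, and compare confirmed hits per candidate tested.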